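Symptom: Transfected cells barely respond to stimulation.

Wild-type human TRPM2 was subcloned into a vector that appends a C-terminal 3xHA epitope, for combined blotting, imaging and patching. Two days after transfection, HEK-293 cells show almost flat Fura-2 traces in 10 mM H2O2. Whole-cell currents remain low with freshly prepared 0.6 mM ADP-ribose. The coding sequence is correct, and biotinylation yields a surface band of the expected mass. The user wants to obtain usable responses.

Remedy: Shorten the tag to a single HA by introducing a stop immediately after the first repeat. The triple tag nearly abolishes peroxide responses and strongly depresses currents, probably by disturbing the NUDT9H gating domain. Biotinylation misses this because the protein still reaches the surface. One copy restores most function, although equivalence to the native channel is unproven. Verify the repair against untagged and mock-transfected cells, measuring peroxide responses and peak current divided by capacitance at 0.2 and 0.6 mM ADP-ribose, with pipette calcium matched.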